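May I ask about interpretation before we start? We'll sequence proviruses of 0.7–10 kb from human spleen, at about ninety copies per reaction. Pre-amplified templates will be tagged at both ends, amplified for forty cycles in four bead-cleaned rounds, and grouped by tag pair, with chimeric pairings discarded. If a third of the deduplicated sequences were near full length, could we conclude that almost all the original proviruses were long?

Chimeras would be most readers' first objection, but your paired tags let you remove those formed during the forty cycles.

To get from a third to almost all, you would have to correct backwards for an assumed disadvantage accumulated over many steps. Such a correction multiplies its own error at every step, and may describe a process quite different from one that is regularly refreshed. Here you would suppose that long proviruses had survived odds of thousands to one, inflate their share accordingly, and wrongly write off the deleted majority.

Long products are an ordinary outcome of your schedule. Four purified rounds of ten cycles retain 0.7–10 kb while yielding enough for a nanopore library, probably because fresh mix and artifact removal keep long templates going. On limited evidence, the median recovered length is close to that from limiting dilution.

Keep the ten-minute extensions at 65°C and the 1.0× cleanups, transferring 10 µl of each 30 µl eluate. Compare your lengths with a small limiting-dilution set, remembering that it too under-recovers long templates. Report a third as the share among recovered sequences, without claiming unbiased abundance, and apply no correction built from guessed efficiencies.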